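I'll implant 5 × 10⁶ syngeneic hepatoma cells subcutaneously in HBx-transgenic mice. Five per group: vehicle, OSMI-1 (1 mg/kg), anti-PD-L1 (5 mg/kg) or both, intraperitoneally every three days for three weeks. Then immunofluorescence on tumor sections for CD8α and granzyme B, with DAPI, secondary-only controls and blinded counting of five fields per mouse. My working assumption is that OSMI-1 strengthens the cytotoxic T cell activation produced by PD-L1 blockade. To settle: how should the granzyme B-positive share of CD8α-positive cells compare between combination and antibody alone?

I picture a CD8 T cell entering this tumor. It meets antigen, receives an inhibitory signal through PD-1, and makes less granzyme B than it could. The antibody persists for days, so that brake stays loosened between injections. OSMI-1 arrives in shorter pulses. By lowering O-GlcNAcylation in tumor cells, it could reduce their PD-L1 and other suppressive signals, giving the T cell further room to respond.

My first worry is that the T cell also receives the drug and needs O-GlcNAc transferase to expand. Reversing the expected result would take substantial, sustained inhibition. A dose of 1 mg/kg is roughly 2 µmol/kg, whereas strong inhibition in culture generally takes tens of micromolar, and the cell has three days to recover. I doubt it would be disabled. The same arithmetic limits the effect on the tumor, so I wouldn't count on a large benefit.

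Next I wonder whether the cell still looks activated at harvest. Each time it kills, it releases granzyme B, so a busy cell might stain more weakly. But it generally releases only part of its store and keeps making more. To reverse the comparison, many cells would have to fall below detection specifically in the combination group, which seems unlikely. Prompt fixation or freezing also preserves them without the hours of digestion and handling needed for a cell suspension, and dosing continues up to about the time of collection.

On the working assumption, then, I expect the granzyme B-positive share of CD8α-positive cells to be higher with the combination than with antibody alone, probably modestly. That would indicate that more of the infiltrating cells are armed, whereas more CD8α cells with an unchanged share would indicate accumulation alone. If the shares are equal, I would check that tumor O-GlcNAc actually fell before rejecting the idea.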